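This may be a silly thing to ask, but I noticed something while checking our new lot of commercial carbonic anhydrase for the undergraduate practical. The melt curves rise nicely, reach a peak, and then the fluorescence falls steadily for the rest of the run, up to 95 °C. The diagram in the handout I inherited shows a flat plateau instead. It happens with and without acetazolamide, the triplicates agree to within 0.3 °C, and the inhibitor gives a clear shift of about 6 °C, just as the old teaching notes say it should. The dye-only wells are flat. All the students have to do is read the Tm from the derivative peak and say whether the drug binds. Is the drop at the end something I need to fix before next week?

No, there's nothing to fix. A peak followed by a steady fall is what a normal dye-based melt looks like, and the plateau in your handout is an idealisation.

The signal rises as the protein unfolds and exposes hydrophobic surfaces for the dye to bind. The unfolded protein then aggregates, burying those surfaces again, and the dye also fluoresces less as it gets hotter. The Tm comes from the rising part of the curve, so the later drop doesn't affect the exercise. With tight triplicates, flat dye-only wells and the expected 6 °C shift, your new lot is working well.

I would just replace the diagram with one of your own traces, with and without acetazolamide, and add a line such as: "Fluorescence falls after the maximum as the unfolded protein aggregates and the dye signal weakens with heat." Tell the students that Tm is the steepest point of the rise, since some will read it from the top of the raw curve.

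Check which way your software plots the derivative, too. If it shows the negative derivative, the melt appears as a trough, and the falling signal gives a broad positive hump that students may pick by mistake. Keep this run's data as a spare for any group whose plate fails.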